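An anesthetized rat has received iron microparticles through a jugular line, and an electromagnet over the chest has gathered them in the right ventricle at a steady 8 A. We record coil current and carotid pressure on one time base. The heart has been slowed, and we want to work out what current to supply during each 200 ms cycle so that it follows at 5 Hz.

Each paced pressure pulse begins with excitation, which apparently requires rapid deformation of the wall. Rapid deformation comes from impact, impact requires travel, and travel requires that the particles first loosen. Current left between pulses keeps them pinned, while a brief gap allows little loosening. Either nearly abolishes capture, so peak force cannot predict success.

Therefore, supply 16 A, twice the collection current, for 40 ms, then zero for 160 ms, accepting some washout. The impact mechanism is inferred, so confirm that pressure beats lock to the pulses.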